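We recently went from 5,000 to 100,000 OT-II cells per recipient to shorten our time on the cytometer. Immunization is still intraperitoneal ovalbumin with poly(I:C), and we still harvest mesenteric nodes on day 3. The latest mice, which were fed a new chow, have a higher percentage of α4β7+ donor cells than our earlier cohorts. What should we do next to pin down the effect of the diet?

Rule out cell number first. You might expect extra precursors to compete and lower α4β7, but large OT-II transfers raise it on day 3, which could explain your result.

On each chow, transfer 5,000, 50,000 and 200,000 cells, immunize identically, and collect mesenteric nodes on days 3 and 5. Calculate high-dose minus low-dose percentages with confidence intervals, and compare diets only at matched doses. Keep the early harvest, because the inflation disappears by day 5. Steady CXCR5 frequency or egress cannot clear your comparison, since neither detectably follows dose.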